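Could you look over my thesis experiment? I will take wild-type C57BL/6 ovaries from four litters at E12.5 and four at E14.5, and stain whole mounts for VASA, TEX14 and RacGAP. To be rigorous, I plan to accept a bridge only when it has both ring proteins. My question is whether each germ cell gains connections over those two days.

Keep the stain, but drop the rule that a ring needs both proteins. Only around half of RacGAP rings have TEX14 at E12.5, against around 90% at E14.5. Your rule would halve the early value and yield an increase that is absent from RacGAP counts. The excluded rings may be bridges awaiting TEX14 or fleeting midbodies, so neither tally alone tells you whether cells gain connections. Score the two markers independently, counting only rings between germ cells. In your thesis, plot both per germ cell, with the percentage of RacGAP rings that are TEX14-positive.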